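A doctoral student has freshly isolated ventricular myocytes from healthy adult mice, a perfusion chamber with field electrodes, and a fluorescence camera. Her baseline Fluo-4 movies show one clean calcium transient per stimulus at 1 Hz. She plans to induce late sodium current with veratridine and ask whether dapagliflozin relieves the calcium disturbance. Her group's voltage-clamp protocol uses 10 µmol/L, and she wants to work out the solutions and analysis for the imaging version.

Her working dose will probably be near 20 nmol/L, and the reason follows from how an extra transient arises.

Veratridine keeps some sodium channels open. Under whole-cell clamp, the amplifier fixes voltage and the pipette dialyzes sodium, so the signal mainly reflects how many channels are modified. An intact cell has neither restraint. A few open channels can prolong depolarization and add sodium on each of 60 beats a minute. Accumulating sodium shifts sodium/calcium exchange toward calcium loading, until the stores release spontaneously.

This likely amplification means that events begin far below half-maximal channel modification. Borrowing the clamp dose can overshoot a hundredfold or more, causing irreversible overload that leaves nothing to rescue. The events themselves must therefore set the dose.

1. Load with 1 µmol/L Fluo-4 AM for 30 to 60 minutes. Pace at 1 Hz, about 10% above threshold, and keep only stable cells without unpaced events.
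2. Image continuously under dim light at 20 Hz or faster, log the stimuli, and count peaks that coincide with none of them.
3. Pilot 20 nmol/L, expecting events within minutes. Go lower if cells approach hypercontracture, and slightly higher if they stay regular. Choose a dose that sustains events in cells that survive the whole protocol.
4. Record each cell at baseline, in veratridine, with dapagliflozin added, and in veratridine alone again. Superfuse each for over two minutes and count the last 50 seconds.
5. Compare within cells. The ratio of counts is the fraction remaining, so suppression = 1 − (mean count with both agents)/(mean count with veratridine alone).
6. Check that events return after drug removal, that 10 µmol/L ranolazine reduces them, and whether dapagliflozin alone alters normal transients.

The starting dose rests on limited evidence from male mice, so her pilot matters. Claiming selective block would also require separate measurements of late current, peak current, and exchange.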